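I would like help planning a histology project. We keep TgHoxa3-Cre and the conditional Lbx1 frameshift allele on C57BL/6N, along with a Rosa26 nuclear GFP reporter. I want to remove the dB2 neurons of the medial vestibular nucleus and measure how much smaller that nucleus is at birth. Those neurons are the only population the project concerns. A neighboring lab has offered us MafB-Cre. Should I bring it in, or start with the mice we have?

A hasty verdict that your driver is unsuitable would cost you months of breeding for the same loss of neurons. TgHoxa3-Cre does cover r6 incompletely at E11.5, whereas MafB-Cre covers all of it. That causes trouble when someone excludes an r5/r6 origin or function from a negative result, or targets cells that TgHoxa3-Cre misses, such as the dB2 group beside the nucleus ambiguus.

Your targets are the medial vestibular dB2 neurons. TgHoxa3-Cre reaches them, and with the conditional Lbx1 frameshift either driver eliminates them. The usual design will serve.

1. Set up crosses that give conditional mutants and littermate controls with functional Lbx1. Include Cre-positive controls, so that the transgene is present in both groups.
2. Examine the pups at delivery, as you would for any mutation that could affect breathing. Genotype them and collect all brains at the same age.
3. Fix the brains identically and cut serial sections through the whole medial vestibular nucleus, keeping the plane and thickness constant.
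4. Stain control and mutant sections together for Lbx1 and Phox2b, with a general nuclear counterstain. Confirm the loss of the group using position and Phox2b as well as Lbx1, since the mutation can affect detection of Lbx1 itself.
5. Outline the nucleus by anatomical landmarks while blind to genotype. Do not use the GFP signal as its border, because the reporter marks ancestry and need not follow the edge of the nucleus.
6. Sample evenly spaced sections from a random start. Estimate volume by multiplying the sum of the outlined areas by the distance between sampled sections.
7. Compare genotypes using one value per animal, with animals drawn from several litters.

Describe the result as the change in nuclear volume in mutants lacking these neurons. You can decline the new line and start the crosses with TgHoxa3-Cre.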